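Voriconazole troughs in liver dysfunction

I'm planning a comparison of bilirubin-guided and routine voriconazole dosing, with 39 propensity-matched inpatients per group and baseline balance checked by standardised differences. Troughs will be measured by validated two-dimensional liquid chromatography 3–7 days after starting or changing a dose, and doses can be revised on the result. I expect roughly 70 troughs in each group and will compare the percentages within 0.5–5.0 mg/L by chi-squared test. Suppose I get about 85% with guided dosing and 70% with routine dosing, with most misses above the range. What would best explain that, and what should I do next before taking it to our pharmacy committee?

Let's start with the direction of the misses. Voriconazole is cleared by saturable hepatic metabolism, so routine doses tend to accumulate in liver dysfunction. Reducing the dose as bilirubin rises should remove high troughs, which fits what we see.

Now, what else differs between our groups? We matched patients but counted troughs, and high results prompt repeat sampling. Our gap is roughly 21 misses against 10 or 11, so several persistently high patients could supply it. But we average only 1.8 troughs per patient in both groups, and repeats often follow a corrective dose change. That correction should help the routine group more, tending to shrink the gap. Repeats are therefore unlikely to have created it, though they do affect precision. The simple chi-squared gives p of roughly 0.03, while a within-patient correlation of 0.3 would move that to roughly 0.06, leaving the estimate intact but borderline.

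Would timing cancel? With a prolonged half-life, a day 3 trough may still be rising, so earlier sampling or different loading could flatter guided dosing. We would need a systematic imbalance, and the shared sampling window gives us no particular reason to expect one. We can check it from the records.

So our best explanation is that bilirubin-guided dosing reduces overexposure. Before the committee, we should compare each patient's first trough, before any revision, showing doses, sampling days and proportions below, within and above range. Then we should replace the pooled chi-squared with a model of all troughs that accounts for patient clustering and matching, and report the difference with its confidence interval. We should also compare toxicity, treatment response and low troughs, to see whether we have traded overexposure for undertreatment. If the first troughs agree, we can propose a monitored pilot with continued trough testing, presenting the 15-point gain as promising but imprecise.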